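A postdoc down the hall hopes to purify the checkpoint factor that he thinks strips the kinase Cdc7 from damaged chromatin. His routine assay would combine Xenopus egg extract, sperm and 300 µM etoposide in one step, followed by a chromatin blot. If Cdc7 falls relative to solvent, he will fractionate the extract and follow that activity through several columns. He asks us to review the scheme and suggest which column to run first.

A low Cdc7 band need not reflect checkpoint activity. Xenopus extract exposed to this dose as the sperm go in makes stunted nuclei, with a shortage of chromatin Cdc7 that survives checkpoint inhibition. He could spend months following something unrelated to signaling.

Since laboratories get differing results, he should validate the assay before choosing columns. He should give etoposide or solvent at 0 or 30 minutes, each with and without 5 mM caffeine to disable the checkpoint. He then needs chromatin Cdc7 and a checkpoint marker at equal times after sperm addition, and nuclear sizes at 90 minutes. If small nuclei and caffeine-resistant loss occur only with early dosing, he should dose late, provided signaling persists.

"How much can I count on waiting half an hour, and what if it doesn't work?" he might ask.

In egg extract, waiting restores nuclear size and raises Cdc7, though not always fully. Checkpoint activation after the wait remains an open question. If signaling is absent or both timings cause defects, he should test aphidicolin or EcoRV identically. He should begin purifying only once he has a Cdc7 loss that caffeine reverses.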